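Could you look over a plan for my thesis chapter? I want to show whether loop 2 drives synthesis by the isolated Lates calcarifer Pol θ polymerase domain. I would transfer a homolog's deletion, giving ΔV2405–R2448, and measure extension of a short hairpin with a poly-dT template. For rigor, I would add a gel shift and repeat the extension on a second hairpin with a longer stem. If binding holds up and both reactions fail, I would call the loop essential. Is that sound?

A quick conclusion from those gels would credit dozens of residues with the work of one. Your cut ends on R2448, a boundary arginine where the hinge meets the primer. Its loss severely impairs short hairpin extension, while the loop body is dispensable. The arginine may position the primer, though hinge strain is also possible.

Your controls leave this unresolved. The impaired enzyme can bind normally, and on the second hairpin it still lacks both loop and contact. I would spend that effort as follows.

1. View the endpoints on a DNA-bound structure, as you should for any transferred deletion.
2. Add ΔP2402–P2441, which spares the hinge, and ΔV2405–M2447, which restores only the arginine. Both have about wild-type activity.
3. Titrate all three mutants and wild type at 0.5–500 nM with 1 μM hairpin, 100 μM dATP and 5 mM MgCl2 for 5 minutes at 37°C.
4. Test R2448A in the intact loop, which substantially lowers synthesis without shortening the protein.

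With rescue confirmed, write that this hairpin reaction depends on the boundary arginine.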